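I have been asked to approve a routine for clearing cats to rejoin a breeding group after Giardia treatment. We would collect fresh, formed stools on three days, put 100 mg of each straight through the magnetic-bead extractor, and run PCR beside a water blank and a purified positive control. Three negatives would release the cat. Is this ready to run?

The decision rests on silence from a reaction fed with material from a very dirty source. Cleanups can pass along substances that suppress detection, and the faintest signals disappear first. I remember that standard resin desalting can reduce the peptides identified by mass spectrometry, probably partly because detergents come through and interfere with ionization.

My beads could likewise deliver fecal inhibitors with the DNA, while the purified control looks perfect. A partly treated cat shedding few parasites could then pass all three tests, since each would share the same fault. I would be releasing a carrier.

So it is not ready. Direct extraction can inhibit nearly every cat sample, whatever its consistency. I will first shake each 100 mg with 1 mL of 2:1 chloroform:methanol in the hood, spin five minutes, keep all the solids, and dry them at 40°C before extraction. My instinct is that washing loses DNA, but this wash tends to raise yield and cuts the delay by three to four cycles. I will verify it on split known positives, then spike control DNA into every test, diluting or repurifying any extract that lags water by more than a cycle.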